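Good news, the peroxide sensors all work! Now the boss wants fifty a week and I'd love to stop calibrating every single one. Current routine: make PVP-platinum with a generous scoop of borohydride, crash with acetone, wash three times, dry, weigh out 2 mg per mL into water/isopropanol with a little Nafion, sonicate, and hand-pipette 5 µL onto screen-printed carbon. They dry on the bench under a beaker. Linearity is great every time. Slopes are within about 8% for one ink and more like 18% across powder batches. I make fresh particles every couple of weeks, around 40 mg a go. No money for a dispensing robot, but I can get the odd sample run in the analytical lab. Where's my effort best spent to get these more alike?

Put your effort into using one powder batch for much longer and making the ink by platinum content. Each sensor takes only 10 µg, so even if you make a fresh 1 mL of ink weekly, 40 mg lasts twenty weeks. Store it in desiccated portions and track the weekly slope to confirm that it keeps.

The extra spread between batches most likely arises because 2 mg of powder contains varying amounts of PVP, moisture and possibly borate, which forms from borohydride and can come down with the particles in acetone. Send leftovers from three or four batches for platinum by ICP-OES after aqua regia digestion, and ask for boron and sodium too. A TGA residue is no substitute, since it counts any borate as metal. If slope tracks platinum fraction, assay each new batch and adjust the mass to match a good ink, keeping Nafion and solvent fixed. If boron is high, dialyze future batches against water before adding acetone.

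If slope doesn't track platinum, suspect particle size or PVP coverage. Either way, retire the scoop: weigh the borohydride, dissolve it in cold water just before use, and fix the addition rate, temperature and wash volumes. For a bigger lot, pool several normal preparations, since scaling up can change the particles.

Then work on the 8%. Sonicate for a fixed time in a cool bath, vortex every few electrodes, and use a positive displacement pipette if you can borrow one. Replace the beaker with a level box at consistent temperature and humidity. Plot slope against casting order, since a trend points to settling or evaporation. Random scatter suggests drop spreading or the electrodes themselves, so confine the drop with a punched tape mask and stick to one electrode lot.

Finally, calibrate every sensor for three more runs and check how well the mean of five, spread through each run, predicts the rest. An 8% standard deviation still means roughly ±16% for 95% of sensors. If that's acceptable, calibrate five per fifty. If not, your good linearity means a blank and one fresh peroxide standard per sensor should be enough.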